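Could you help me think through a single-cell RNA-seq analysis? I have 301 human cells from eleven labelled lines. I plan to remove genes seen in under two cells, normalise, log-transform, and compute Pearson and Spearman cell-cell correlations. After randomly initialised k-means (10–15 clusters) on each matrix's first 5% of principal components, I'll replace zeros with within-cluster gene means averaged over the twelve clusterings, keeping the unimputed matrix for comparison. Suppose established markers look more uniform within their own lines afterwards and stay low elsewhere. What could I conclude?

This method fills each zero by borrowing from cells that cluster together, so it smooths expression within clusters by construction. Where clusters match cell lines, markers fill in within their own line. Where clusters mix lines, markers leak into the wrong cells.

The seed or cluster range could matter if it regularly grouped unrelated cells. However, distinct lines usually separate well in roughly 15 components, and 10–15 clusters brackets your eleven lines. Splitting a line still borrows from the right cells, while an occasional merger is diluted across twelve clusterings. Persistent mergers would raise markers in other lines, which you don't see. Other seeds would shift individual values but are unlikely to change the pattern.

You could conclude that the imputation, without using your labels, filled zeros consistently with known cell identity and preserved marker specificity. Show this by comparing each marker's distribution by line before and after. The added uniformity is the expected smoothing, so the filled values remain estimates, and your unimputed matrix is the one to use for within-line variability.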